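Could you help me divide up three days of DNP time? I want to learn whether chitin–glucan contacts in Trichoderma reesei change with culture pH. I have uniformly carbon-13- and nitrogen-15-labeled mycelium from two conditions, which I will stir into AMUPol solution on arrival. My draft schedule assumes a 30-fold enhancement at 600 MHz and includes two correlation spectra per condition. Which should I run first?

Change the preparation before setting the order. Stirred mycelium can remain unenhanced, probably because the radical never gets into the wall, and each hour you budgeted would then become roughly 900.

Grind each 5 mg portion in 50 µL of 10 mM AMUPol solution for 10–15 minutes. Longer soaking cannot replace this. Run microwave-on and microwave-off carbon spectra first, and take their intensity ratio, ε, at 99–105 ppm. Regrind if the wall responds poorly while the solvent responds well. Thirty is only a thinly supported starting estimate, so multiply your draft times by (30/ε)² before allocating the days.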